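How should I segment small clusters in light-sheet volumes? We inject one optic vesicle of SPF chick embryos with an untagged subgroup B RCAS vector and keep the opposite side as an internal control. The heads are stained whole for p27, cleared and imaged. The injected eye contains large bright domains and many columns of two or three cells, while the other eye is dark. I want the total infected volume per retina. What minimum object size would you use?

No size cutoff will make p27 specific for your vector. Chickens carry endogenous proviruses that commonly produce Gag, even in SPF stock, and the signal ranges from tiny columns to broad domains. A light-sheet microscope records it just as a conventional microscope does. A dark opposite eye cannot exclude a local patch, and a few dark uninjected embryos would not settle it, because flockmates vary. Adding p19 only labels the same cells.

Segment on the gp85 envelope, which distinguishes your subgroup B vector from the subgroup E endogenous loci.

1. Obtain a B-specific antiserum, or make an in situ probe against the B-specific regions of gp85.
2. Establish staining on fixed cryosections. Known infected tissue should be positive, and uninjected Gag-positive tissue should be negative.
3. With chicken antiserum, include a secondary-only control, since anti-chicken IgY can bind the embryo's own antibody.
4. Check penetration and signal survival in cleared heads against your sections. If either is poor, reconstruct from serial sections.

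Report the envelope-positive volume, and verify transgene expression separately.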